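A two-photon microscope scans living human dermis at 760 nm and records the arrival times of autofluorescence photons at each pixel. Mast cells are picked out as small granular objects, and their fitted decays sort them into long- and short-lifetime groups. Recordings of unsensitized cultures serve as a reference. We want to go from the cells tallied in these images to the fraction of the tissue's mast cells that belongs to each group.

The natural first attempt is to expose until some cells look clear, then count them. This assumes that both groups are equally detectable.

Let f be the true long-lifetime fraction, and let dL and dS be the detection probabilities for the long and short groups. The observed fraction is approximately

f × dL / [f × dL + (1 − f) × dS].

This falls below f whenever dL is smaller than dS. Detection depends on the collected photons, N = r × t, where r is the binned count rate and t is exposure. Unsensitized cultures suggest that rL exceeds rS. In living dermis, however, rL is only about rS/2.7, so long-lifetime cells drop below threshold first.

To bring both probabilities toward one, solve for the weaker source: t = required photons / rL. This is nearly triple the time the bright group needs. Set the detection threshold from the faint cells as well.

The ratio rests on one instrument, so obtain both rates in skin at matched depths. Use your intended safe power, because rates scale with its square. Finally, repeat some fields with more time and a lower threshold. An increase in the observed fraction indicates that dL was still too low.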